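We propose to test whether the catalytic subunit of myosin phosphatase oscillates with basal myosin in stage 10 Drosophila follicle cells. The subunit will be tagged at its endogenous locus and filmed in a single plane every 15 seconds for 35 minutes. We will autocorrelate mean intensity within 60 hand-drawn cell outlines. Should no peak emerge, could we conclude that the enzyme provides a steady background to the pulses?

Reviewer's comment: Overexpression swamping a rhythm would be the standard objection, but endogenous tagging answers it. The weakness lies in measuring a whole compartment when only part may be responding, since the remainder then mutes or counteracts the signal. Similarly, isolating every copy of a protein complex can conceal a marked change in the tiny share bound by the kinase Akt.

Here that share is the phosphatase at the myosin patch, and each outline also encloses the area that supplies it. The analysis is biased toward finding no peak, and so toward calling a pulsing enzyme steady.

That conclusion would not follow. During these pulses phosphatase concentrates where myosin does, leaving its cell-wide basal level almost unaltered. Please add a small square on the brightest medial patch, chosen from time-averaged myosin only. Keep it fixed relative to the cell, because reselecting bright pixels in each frame can manufacture correlations. Autocorrelate both square and outline traces, expecting a clear peak near six to seven minutes only in the square.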